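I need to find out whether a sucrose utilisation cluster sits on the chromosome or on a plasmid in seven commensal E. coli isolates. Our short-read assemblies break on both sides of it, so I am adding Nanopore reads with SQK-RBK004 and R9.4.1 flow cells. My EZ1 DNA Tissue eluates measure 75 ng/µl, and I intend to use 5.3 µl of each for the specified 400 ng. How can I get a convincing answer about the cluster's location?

Rapid barcoding yields depend on the liquid carrying the DNA as well as its mass. EZ1 buffer reportedly becomes inhibitory above 2 µl, perhaps from sodium azide, so your 5.3 µl could leave too few reads to place the cluster. Simply dilute 2 µl with 5.5 µl of water. That gives 150 ng, and about 125 ng can close a chromosome. Collect at least 50× coverage, assemble, and see which closed molecule carries the cluster. The cutoff is tentative, so check it by barcoding one isolate at both volumes.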